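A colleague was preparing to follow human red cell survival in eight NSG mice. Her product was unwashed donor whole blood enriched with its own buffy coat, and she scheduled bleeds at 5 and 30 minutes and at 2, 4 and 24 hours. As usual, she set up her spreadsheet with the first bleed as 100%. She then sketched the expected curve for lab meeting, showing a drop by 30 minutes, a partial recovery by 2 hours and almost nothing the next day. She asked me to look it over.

The last point of the sketch is reasonable, but the early part probably runs in the wrong direction. With this product, she should draw a line that starts at 100%, rises above it over 2–4 hours, and falls to very little by 24 hours.

The drop she imagines largely happens before her first sample. Human cells begin leaving the mouse's circulation almost immediately, so a 5-minute bleed catches them in the trough. Her spreadsheet calls that low value 100%. When held cells return, as they appear to do after unwashed, leukocyte-enriched blood, they lift the curve over its starting point. Platelets tend to follow suit, and leukocytes may rise severalfold within half an hour.

I recommended these changes to the experiment.

1. Run a pilot with closely spaced samples from 1 minute to locate the trough. Then fix one baseline time for all animals, ideally at 2–3 minutes.
2. Give weight-matched mice equal doses of about one billion cells in 200 µl, since smaller doses disappear disproportionately fast.
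3. Add about 20 µl of washed fluorescent mouse red cells, after checking that the red cells themselves fluoresce. Measure the human-to-tracer ratio of the mixture before injection.
4. Divide the ratio in each bleed by that injected ratio to obtain recovery. Show it beside the raw and normalized frequencies.
5. Keep values over 100%. If the tracer is steady, they point to returning cells rather than a bad bleed.
6. Compare any fitted half-life with the time at which the data actually cross 50%.

I advised against putting a number on the peak. Its height varies, the evidence rests on few animals from one laboratory, and the return from tissues is inferred. Her pilot will show how her own preparation behaves. If she later wants to compare red cell quality, she should switch to leukoreduced cells.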